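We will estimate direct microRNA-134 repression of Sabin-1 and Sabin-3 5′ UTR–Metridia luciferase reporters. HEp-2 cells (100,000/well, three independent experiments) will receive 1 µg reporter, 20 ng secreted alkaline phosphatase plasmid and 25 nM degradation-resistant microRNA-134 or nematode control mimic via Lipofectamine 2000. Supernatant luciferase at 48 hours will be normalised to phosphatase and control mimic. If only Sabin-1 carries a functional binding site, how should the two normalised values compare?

Each reporter is compared with itself under control mimic, so differences in basal translation between the Sabin-1 and Sabin-3 untranslated regions cancel. What remains is the effect of microRNA-134 on each construct, relative to its effect on the phosphatase.

A stable mimic acting for 48 hours will also repress host genes, and the nematode control will not reproduce those sequence-specific effects. This could lower luciferase indirectly. However, general changes in cell number, transcription or secretion should affect the secreted phosphatase too and largely cancel. A change in a host factor needed for translation from the viral internal ribosome entry site could escape that correction, but the two closely related elements use essentially the same machinery and should shift together. To erase or reverse the contrast, an indirect effect would have to discriminate between them about as strongly as the binding site does. Nothing given suggests this, and 25 nM is an ordinary mimic concentration.

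Secreted luciferase also accumulates, so any made before the mimic becomes active will dilute the apparent repression. With co-transfection, the mimic should load over roughly the same hours in which plasmid expression begins, leaving most of the collection period under repression. This could soften the difference slightly but should not remove it.

The Sabin-1 normalised value should therefore be lower than the Sabin-3 value, with Sabin-1 below 1 and Sabin-3 near 1. The size of the drop depends on the site's pairing and accessibility and may be modest for a site in a structured 5′ region. Any decrease shared by both reporters should be treated as indirect, with the additional Sabin-1 decrease serving as the estimate of direct repression. Mutating the site would confirm that attribution.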